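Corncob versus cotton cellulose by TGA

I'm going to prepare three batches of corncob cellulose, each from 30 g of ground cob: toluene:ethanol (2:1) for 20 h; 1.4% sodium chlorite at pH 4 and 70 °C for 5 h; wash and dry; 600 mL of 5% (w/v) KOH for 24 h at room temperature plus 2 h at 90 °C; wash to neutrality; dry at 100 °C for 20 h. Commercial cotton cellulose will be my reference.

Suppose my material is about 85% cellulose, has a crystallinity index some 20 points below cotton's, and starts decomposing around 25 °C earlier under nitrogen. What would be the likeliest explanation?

One thing to consider is whether your extraction creates the difference by converting cellulose I to cellulose II. That requires alkali strong enough to swell the crystals, roughly 3 M or more under ordinary conditions. Your 5% KOH is about 0.9 M, and heating does not favour that swelling. Acid chlorite mainly attacks lignin and does not rearrange the lattice. Some chain shortening is possible, but your material should remain cellulose I.

Residual potassium is another candidate, because small amounts catalyse cellulose pyrolysis, and neutral washings do not guarantee that ions bound to carboxyl groups have gone. Thorough washing should remove most of it, though the remainder could contribute to the earlier onset. It would not explain the crystallinity gap. If you need to apportion the shift, compare a portion rinsed with cold dilute acid and then water.

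The composition accounts for both observations more directly. Corncob is rich in xylan, which 5% KOH removes incompletely, so much of your non-cellulose 15% is probably hemicellulose, with a little lignin. Xylan is amorphous and lowers the crystallinity index of the whole sample. It also begins decomposing at roughly 220–250 °C, against around 300 °C for clean cellulose, so that amount could readily bring the onset forward by 25 °C. In addition, corncob cellulose naturally has thinner, less ordered crystallites than cotton, which is unusually pure and crystalline.

The likeliest explanation is therefore that you have cellulose I that is less pure and less ordered than cotton, with residual hemicellulose and disordered cellulose decomposing first. A low-temperature shoulder on the derivative TGA curve would support this. Report the values as properties of your 85% cellulose preparation, without assigning the whole thermal shift to crystallinity alone.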